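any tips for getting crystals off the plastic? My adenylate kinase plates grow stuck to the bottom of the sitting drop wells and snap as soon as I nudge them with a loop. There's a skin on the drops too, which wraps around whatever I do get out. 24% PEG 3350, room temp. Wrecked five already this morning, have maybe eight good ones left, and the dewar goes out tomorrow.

Move the plastic instead of the crystal. Press an acupuncture needle or fine syringe needle firmly into the well floor just beside the plate, angled away from it. The plastic deforms and the crystal often pops free. Practise on the remains of this morning's five first.

Before that, deal with the skin, which is usually denatured protein and PEG and worsens as the drop dries. Add 2 to 5 µL of reservoir solution as soon as you open the well, cut around the drop's edge with a needle, and drag the skin away with a spare loop. Open only one well at a time, keep a damp tissue nearby, and cover it between attempts.

Once a plate is loose, waft it upwards and lift it out edge first, using a clean loop slightly larger than the crystal or a mesh mount for very thin ones. Pass it for a few seconds through reservoir solution made up with 15% glycerol or ethylene glycol, keeping the PEG at 24 to 26%, then plunge it.

If it won't release, gently pipette reservoir solution at its edge, or slide a thin polyimide tool underneath. Failing that, deliberately cut off the free part, because a clean 50 µm fragment is often plenty at a synchrotron and beats a bent whole plate. Leave any stubborn skin on, as it usually adds only a little background. Freeze the decent fragments from this morning too, and tackle your best crystals once the technique is working.

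For the next tray, use hanging drops on siliconised coverslips or smear a very thin film of vacuum grease on the wells. Save today's crumbs as seed stock.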